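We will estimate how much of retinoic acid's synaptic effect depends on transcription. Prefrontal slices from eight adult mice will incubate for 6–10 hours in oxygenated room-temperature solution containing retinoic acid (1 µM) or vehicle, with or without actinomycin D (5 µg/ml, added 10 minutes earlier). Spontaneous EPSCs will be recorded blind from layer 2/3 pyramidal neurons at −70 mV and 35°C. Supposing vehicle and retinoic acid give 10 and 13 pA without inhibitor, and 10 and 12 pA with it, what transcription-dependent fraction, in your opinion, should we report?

I start by comparing each retinoic acid group with its own control. The increase is 3 pA without actinomycin D and 2 pA with it, so the inhibitor removes 1 pA. That subtraction assumes the inhibitor-treated slices differ mainly in their ability to transcribe.

Could 6–10 hours of actinomycin D instead leave the neurons too unhealthy to respond fully? An effect on baseline would cancel, whereas a reduced capacity to potentiate would not, and it would need to remove only a third of the response. However, the baseline is 10 pA in both conditions, most of the potentiation survives, and room-temperature incubation slows both the turnover of existing transcripts and the progression towards cell death. Substantial poisoning therefore seems unlikely to me. Similar input resistance, holding current and series resistance across groups would support that from the recordings already planned.

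I also wonder whether ten minutes gives the inhibitor enough of a head start in a cool slice. Some early transcription might escape, making the dependent fraction look smaller. But retinoic acid must diffuse into the same tissue, and actinomycin D remains present for hours at a concentration ample to block polymerase II. A brief initial leak is unlikely to supply the remaining 2 pA. Incubation time and recording temperature are shared across groups, so I see no evident bias there.

I would report that about one third, or 33%, of the amplitude increase is transcription-dependent, defined by its sensitivity to actinomycin D and calculated as (3 − 2)/3. About two thirds persists under the inhibitor. Because the fraction rests on a 1 pA difference between responses, I would give it with the confidence interval for that interaction across the eight mice.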